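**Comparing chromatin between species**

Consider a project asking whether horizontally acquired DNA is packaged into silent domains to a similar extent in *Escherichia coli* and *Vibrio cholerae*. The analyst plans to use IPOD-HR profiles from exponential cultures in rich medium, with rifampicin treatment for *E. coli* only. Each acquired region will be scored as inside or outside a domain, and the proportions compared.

The comparison depends chiefly on what counts as a domain. AT-rich acquired DNA is reported to score positive in rifampicin-treated *E. coli*. In a *V. cholerae* strain fixed without the drug, some such DNA forms quiet negative domains, often overlapping H-NS sites. Counting enrichment alone could therefore turn a difference in recovery into an apparent loss of silencing.

Call extended domains of each sign in both species. Examine the negative ones replicate by replicate before polymerase subtraction, taking known silenced islands first. Admit them as candidates only if depletion recurs, input coverage is sound and polymerase occupancy is low.

Characterise the classes separately. Test their AT content against the remaining genome with 1,000 permutations of position, conserving domain number and size and avoiding the opposite class. Use any silencer ChIP-seq and deletion data to assess individual domains at their wild-type boundaries, since a shared sign does not establish a shared protein.

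Here species and treatment vary together, so a sign reversal cannot be assigned to either. Score an acquired region as a silencing candidate if it lies in a quiet positive domain or an admitted negative one, and compare those proportions with the signs shown.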